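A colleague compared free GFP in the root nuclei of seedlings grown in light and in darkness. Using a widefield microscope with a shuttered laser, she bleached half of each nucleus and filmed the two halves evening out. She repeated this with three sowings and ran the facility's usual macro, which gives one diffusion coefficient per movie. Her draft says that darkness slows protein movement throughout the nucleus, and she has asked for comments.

The claim needs another test. A lower coefficient could mean that all the GFP slowed, but it could also arise from a few percent moving slowly while the rest are unchanged. Slow molecules remain in the illuminated half, bleach more heavily and prolong the imbalance, giving them undue influence on the fit. Whether free nuclear GFP has such a pool varies between laboratories' reports, so she should check her own roots.

She should simulate the half-nucleus bleach within the measured outline, with no flux across it, using the true shutter time and imaging delay. Treating the exposure as instantaneous would itself depress the coefficient. After matching the first post-bleach profile, she should fit one component to the complete recoveries in each condition and inspect the averaged residuals, especially early on.

If these show no pattern, one component will do, although a small pool is not excluded. If a second component removes a mismatch seen across sowings, she should keep it and compare the fast coefficient and slow fraction separately. Only a lower fast coefficient would support general slowing.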